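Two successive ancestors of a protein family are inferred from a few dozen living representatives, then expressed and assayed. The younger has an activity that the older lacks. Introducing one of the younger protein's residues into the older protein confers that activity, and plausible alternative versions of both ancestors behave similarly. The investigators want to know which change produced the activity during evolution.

Suppose k descendant subclades each gained the residue independently, and only carriers were sequenced. One early gain explains those data more economically than k late gains, so reconstruction favors the wrong history. Alternative ancestors from that alignment inherit the bias. Both histories predict a successful mutant, so mutagenesis cannot separate them.

They differ in whether unsampled, early-branching descendants should lack the residue. Therefore, sample those densely, add close outgroups, rebuild the tree and ancestors, count origins, and retest the revised substitutions. Claim only sufficiency until both timing and effect survive.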